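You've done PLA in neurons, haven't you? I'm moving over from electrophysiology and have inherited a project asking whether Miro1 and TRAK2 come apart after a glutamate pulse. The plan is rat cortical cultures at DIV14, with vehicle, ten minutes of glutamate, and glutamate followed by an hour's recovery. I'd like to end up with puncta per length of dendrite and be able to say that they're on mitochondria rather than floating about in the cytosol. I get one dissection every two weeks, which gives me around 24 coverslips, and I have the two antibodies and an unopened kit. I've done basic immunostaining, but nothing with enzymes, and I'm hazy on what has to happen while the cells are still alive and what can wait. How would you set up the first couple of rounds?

I haven't done bench work myself, but I'd use round one to validate the assay and round two for glutamate. First check that your antibodies come from different species matching the kit's probes.

Only dye loading and treatment need live cells. Reserve MitoTracker for separate localisation coverslips, since Red CM-H2XRos at 500 nM can lower PLA counts and gentler loading may too. Load those with 50 to 100 nM for 20 minutes before glutamate, which depolarises mitochondria. Use Red CMXRos with a green or far-red kit, or Deep Red with a red kit. Fix in warm 4% paraformaldehyde with 4% sucrose for 15 minutes. Coverslips then keep for a week in cold PBS.

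In round one, use eight coverslips for ordinary staining and antibody titration, then twelve for PLA: three dilutions, each primary alone, and neither, in duplicate. Save four for shRNA knockdown and control, the real specificity test. Permeabilise, block and add primaries overnight. Next day, at 37°C, apply probes for 60 minutes, ligase for 30 and polymerase for 100, washing between. Keep enzymes cold and coverslips wet. Counterstain MAP2 in a spare channel.

In round two, try 30 µM glutamate with 1 µM glycine, using saved conditioned medium for recovery. Allow four coverslips per condition, four for recovery's matched vehicle and eight for dye-free controls. Load one in each set of four with dye.

Count puncta per 10 µm of dendrite, blind, on the dye-free coverslips. On the loaded ones, check mitochondrial content and compare overlap in single planes with a mask shifted along the dendrite. Each dissection is one replicate, so plan at least three.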